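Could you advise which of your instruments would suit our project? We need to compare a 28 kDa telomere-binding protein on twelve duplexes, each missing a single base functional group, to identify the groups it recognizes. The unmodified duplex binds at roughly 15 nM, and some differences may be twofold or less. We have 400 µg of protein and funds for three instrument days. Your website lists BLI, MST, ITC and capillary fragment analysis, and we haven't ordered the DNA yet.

I'd recommend MST with fluorescent DNA, which suits a 15 nM interaction and should use under 100 µg of your protein. ITC would need too much protein and time, and fragment analysis is better suited to footprinting.

1. Order the reference duplex first, HPLC purified, with Cy5 several base pairs from the site and away from any telomeric overhang. Where possible, label the unmodified strand so that variants can share it.

2. Book a half-day pilot before ordering the rest. Use 1 to 2 nM DNA, sixteen twofold protein dilutions from 1 µM, and 0.05% Tween 20 to limit sticking. Look for clear plateaus and replicate Kd values within about 20 percent.

3. Use about two days for independent triplicates of all twelve variants, allowing 20 to 30 minutes per titration. Run the reference daily and report each Kd relative to it, since drifting protein activity can mimic a small effect. Twofold differences should be measurable, but those below about 1.5-fold may remain uncertain.

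4. If replacing thymine with uracil leaves Kd unchanged, the methyl could still be recognized, since the complex may rearrange and compensate. Before excluding it, compare C:G with 5-methyl-C:G there, looking for tighter binding with the methyl. Use any remaining time for capillary DNase I footprints of end-labeled, roughly 60 bp thymine, uracil and methylcytosine duplexes, free and bound. Differences appearing only with protein indicate an altered complex.

If the pilot gives a weak signal or persistent sticking, switch to BLI with biotinylated duplexes loaded lightly on streptavidin sensors. BLI is also the better choice if you want dissociation rates. Adding a biotinylated reference to your first order would let you try both in one visit.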